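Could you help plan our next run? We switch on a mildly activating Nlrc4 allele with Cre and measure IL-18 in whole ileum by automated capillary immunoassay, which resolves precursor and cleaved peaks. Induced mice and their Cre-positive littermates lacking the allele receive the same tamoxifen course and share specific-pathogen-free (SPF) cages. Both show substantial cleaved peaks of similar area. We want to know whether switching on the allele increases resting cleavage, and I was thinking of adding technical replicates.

Much of the intestinal IL-18 in colonized mice is induced by commensals, and no instrument can tell that portion from your allele's contribution. Extra replicates will leave it in place.

Rederive the line germ-free, where control peaks should nearly disappear and mutant peaks may survive. Give sterile tamoxifen to both genotypes in isolators and in SPF cages. Run all four groups together, normalize cleaved peak area to total protein, and test the genotype-by-housing interaction. Evidence for this approach is slim, so confirm that removing microbes shrinks your control peaks.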